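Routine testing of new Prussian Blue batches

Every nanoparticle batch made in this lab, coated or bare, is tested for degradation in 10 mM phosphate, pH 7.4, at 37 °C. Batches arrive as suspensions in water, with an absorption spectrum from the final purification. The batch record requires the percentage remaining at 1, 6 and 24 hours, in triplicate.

1. Warm the phosphate to 37 °C and blank with it, so that the background matches the samples.
2. **Mix stock into the warm phosphate and read within one minute. This is that replicate's 100%.** Never use the water spectrum for this. The pH change alone reversibly moves the band to shorter wavelengths and cuts it by about 20% in seconds, which a water reference would record as destruction.
3. Take a few more readings straight away, because warmth may speed real decay. If they drop quickly, extrapolate to the mixing time and use that value.
4. Make all readings at the peak in phosphate, usually 685–690 nm, since changing wavelength changes the signal.
5. Check the pH at each time point, because drift can mimic or mask loss.
6. Record 100 × A(t) / A(0), using blank-corrected phosphate readings for both, so that the pH effect cancels. Do not apply a standard correction instead, as the initial drop may differ between formulations.
7. Follow a water dilution separately to check the stock's stability.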